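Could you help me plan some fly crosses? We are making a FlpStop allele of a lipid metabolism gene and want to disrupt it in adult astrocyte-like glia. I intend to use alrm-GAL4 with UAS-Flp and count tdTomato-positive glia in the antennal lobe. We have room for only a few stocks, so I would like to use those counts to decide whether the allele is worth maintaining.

Do not let one cell type decide the stock's fate. A working FlpStop reporter can be entirely dark in particular cells that have both GAL4 and Flp. This is known for Gad1 and VGlut insertions in adult Mi1 neurons, and your gene in glia needs its own pilot.

Combine the allele, alrm-GAL4, UAS-Flp and a separate UAS-GFP. Count red glia among green glia in several brains, and include flies without Flp. If most are red and that control is dark, proceed with the red cells.

If few or none are red, cross the allele to nSyb-GAL4 with UAS-Flp and stain 5–7 days after eclosion. Although neurons are not your target, any red ones show that the cassette can invert and report. A blank brain leaves the question open, so check the cassette by PCR before discarding it. Also test your driver with an allele known to label these glia, if one is available. Failure there sends you to the driver, Flp or staining.

If only your pairing is dark, maintain the stock and measure inversion or gene loss in glia directly.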